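Yeast display is meant to present a receptor's outer portion, properly folded, for binding studies. The annotated portion may include a hydrophobic stretch beside the membrane that sharply reduces display and antibody recognition, probably by causing aggregation. A slightly shorter construct can perform much better.

Deletion mapping offers a second example. A protein may stop working when part of a region is removed, yet regain some function when all of it goes, possibly because the leftover piece was interfering. In each case, failure is blamed on a remainder that was never tested unencumbered.

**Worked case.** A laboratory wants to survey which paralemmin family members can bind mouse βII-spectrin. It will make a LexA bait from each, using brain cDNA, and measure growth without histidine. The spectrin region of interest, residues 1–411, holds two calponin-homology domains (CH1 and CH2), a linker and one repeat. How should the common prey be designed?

One fragment will underlie every comparison, so any inhibitory segment it carries could depress the entire survey. Here the equivalent of the hydrophobic stretch or leftover piece is the opening helix of CH2. A prey retaining it responds poorly even to paralemmin-1, probably because the site is masked, and other binders could be missed altogether.

The earlier examples encourage trimming to a clean fold. That would fail here, since the helix belongs to the fold, and its identity has to be learned from spectrin itself.

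The main prey should therefore lack both CH1 and that helix: use 185–411. Pair it with 169–411, which restores the helix and covers any relative needing intact CH2. Test each bait across 0–200 mM 3-aminotriazole, with low steps of 1, 2, 5 and 10 mM, using paralemmin-1 as the positive control. Because an opened fold can be sticky, check new positives with bait point mutants and equivalently truncated spectrin paralogues.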